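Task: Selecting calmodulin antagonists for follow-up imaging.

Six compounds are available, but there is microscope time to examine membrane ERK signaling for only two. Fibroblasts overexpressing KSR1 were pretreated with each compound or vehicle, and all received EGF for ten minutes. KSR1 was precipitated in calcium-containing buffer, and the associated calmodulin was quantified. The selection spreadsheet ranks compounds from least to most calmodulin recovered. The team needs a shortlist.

Hold the shortlist, because this ranking could discard the compounds you want. EGF alone strips calmodulin from KSR1, so an inactive compound gives a faint band. An antagonist that prevents release, as CGS9343B does, gives a strong band even after a long precipitation, and can suppress membrane ERK activation.

1. Confirm with a drug-free time course that release is complete by ten minutes.
2. Repeat vehicle and each compound with and without EGF in at least three independent experiments.
3. Express calmodulin relative to precipitated KSR1, setting unstimulated vehicle to 1.
4. Subtract each resting value from its stimulated value. Vehicle should approach −1. Favor compounds that keep resting binding near 1 and bring the change near 0. Classify those that lower resting binding separately.
5. Exclude compounds that harm viability, alter protein abundance or prevent receptor activation.

Image the best two, measuring membrane and cytoplasm separately. Evidence linking retention to reduced signaling comes from one antagonist in overexpressing cells, so choose structurally unrelated compounds where possible and include cells with normal KSR1 levels.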